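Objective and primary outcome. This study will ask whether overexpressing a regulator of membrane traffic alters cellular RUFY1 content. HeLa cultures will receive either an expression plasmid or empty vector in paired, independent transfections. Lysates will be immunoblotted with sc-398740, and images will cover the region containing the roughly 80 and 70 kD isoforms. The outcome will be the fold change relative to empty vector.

Densitometry will be restricted to the 80 kD band. Although the 70 kD band matches the short isoform in size, with this antibody in HeLa it is non-specific and is not removed by RUFY1 knockdown. Summing the two would add background that, when constant, biases fold changes toward one.

Each 80 kD intensity will be divided by α-tubulin from the same lane, and then by the corresponding ratio for its paired control. Because the short isoform will remain unmeasured, we will report the outcome as fold change in long-isoform RUFY1.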